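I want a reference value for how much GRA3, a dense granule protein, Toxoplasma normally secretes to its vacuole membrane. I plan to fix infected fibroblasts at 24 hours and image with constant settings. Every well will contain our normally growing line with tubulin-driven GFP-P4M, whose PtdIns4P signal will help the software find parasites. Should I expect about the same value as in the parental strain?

Notice that all your wells, including those meant to define normal, contain a binder aimed at part of the pathway being measured. If such a tool disturbs the pathway, the disturbance is built into the reference, and no comparison among those wells exposes it. Autophagy researchers face this with bafilomycin, which is added to measure cellular recycling but itself raises a signal that starts recycling, even in well-fed controls.

Your shared additive is P4M. The analogy can't give the direction, but in Toxoplasma it is known: expect roughly half the usual GRA3 secretion. Strongly expressed P4M collects granule cargo in a cluster of abnormally small vesicles, probably by making PtdIns4P unavailable for granule maturation. That cluster is usually the bright apical spot your software would find, however much it resembles the Golgi, and healthy growth doesn't exclude it.

Take your reference from probe-free parental parasites, and locate them with an antibody after fixation. Stain the P4M line beside them, comparing both secretion and whether internal GRA3 is dispersed or clustered, in three replicates of at least 50 vacuoles. If you also need to see the lipid, use weakly binding GOLPH3, group the cells by total fluorescence, and retain the groups whose cargo staining matches the parent.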